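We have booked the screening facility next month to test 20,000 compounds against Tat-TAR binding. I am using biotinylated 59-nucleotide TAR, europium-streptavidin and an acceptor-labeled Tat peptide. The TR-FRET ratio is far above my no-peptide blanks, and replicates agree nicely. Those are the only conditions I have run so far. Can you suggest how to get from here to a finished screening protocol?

Spend your next plate finding out whether that signal can be displaced. Your blanks only show that it requires peptide. Streptavidin on either Tat or TAR can generate a largely nonspecific signal, and full-length TAR can remain bright without its bulge. You could have excellent replicates and still miss real inhibitors.

1. Titrate in unlabeled Tat and unlabeled TAR separately. Both should reduce the 665/615 nm ratio, whereas their unlabeled binding-site mutants should not.
2. Swap in labeled bulge-deleted TAR, then labeled arginine-substituted Tat. Each should read much closer to your blanks.
3. If either check fails, rebuild with N-terminal FLAG-Tat, europium anti-FLAG and a 31-nucleotide 5′-Cy5 hairpin, and check again. Order these now to protect your booking. Expect less light, but a tenfold competitor excess should remove roughly two thirds of the signal.
4. Optimize the FLAG version from 50 nM of each partner and 2.5 nM antibody.
5. Use competitor wells as your inhibited control, and proceed once Z′ is above 0.5.

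Buffers and linkers may change this behavior, so keep your present design if it passes.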